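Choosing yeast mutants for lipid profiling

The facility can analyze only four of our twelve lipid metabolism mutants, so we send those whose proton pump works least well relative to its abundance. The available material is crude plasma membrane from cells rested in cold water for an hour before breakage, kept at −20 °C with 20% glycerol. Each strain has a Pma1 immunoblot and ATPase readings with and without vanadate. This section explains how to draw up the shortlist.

The customary ranking divides vanadate-sensitive activity by band intensity, but with this material it may rank the wrong enzymes. The water rest starves cells, taking away some 80% of Pma1 activity. Frozen storage costs about half on its own, and glycerol does not prevent that. Combined, they can push the pump below detection while oligomycin-sensitive ATPases go on responding to vanadate.

1. Regrow the mutants and parent, harvest straight from glucose medium, and assay on the day of preparation. This is the decisive step, because no calculation recovers lost activity.

2. Put fresh parent membranes in every batch. They show that the assay works and allow comparison between days.

3. Remove portions for blots and protein assays before freezing anything, so that abundance and activity describe the same preparation.

4. Load 10 µg per well for 60 minutes at 30 °C. Predict nmol phosphate as specific activity × mg × minutes. Use 0–100 nmol standards, including several under 10, since the weakest mutants matter most.

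5. Run replicates without inhibitor, with 400 µM vanadate and with 40 µM oligomycin. Azide, nitrate and molybdate do not eliminate the background.

6. Compute (total − rate with vanadate) − (total − rate with oligomycin). The second term removes background that could differ among mutants. It is invalid for strains with oligomycin-resistant transporter variants.

7. Mark results within replicate scatter as undetectable, and do not order them among themselves, since that would rank noise. Repeat any such result from stored material with fresh membranes.

8. Divide the fresh, corrected activities by Pma1 abundance, express them relative to the parent, and choose the lowest four.

The expected losses are approximate and have a narrow basis in crude membranes kept at −20 °C and assayed at pH 7.5. Colder storage, purer membranes or pH 6 may give more activity. Test a split preparation before and after freezing before relying on stored samples.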